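When sample and target share a detection channel, the target gets the credit or blame for both. Today's reading gave two examples. In gels whose crosslinking is tracked by fluorescence, tissue matrix dims after the reagents go in, possibly from oxidation, so a real reaction can read as negative.

In the second, spores are boiled and their dipicolinic acid estimated by ultraviolet absorbance. Other, unidentified material absorbs there too, and a mutant almost lacking the acid can pass as normal.

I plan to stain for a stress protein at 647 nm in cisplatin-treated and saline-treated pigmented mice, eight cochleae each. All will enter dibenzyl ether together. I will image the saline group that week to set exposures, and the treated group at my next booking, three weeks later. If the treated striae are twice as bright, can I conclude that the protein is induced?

My groups differ in how long their tissue has had to change, and any resulting light will be counted as protein. As with the gels, the background moves over time. As with the spores, it would add signal, making induction appear where there may be none.

I could not conclude it. Beyond one to two weeks in dibenzyl ether, the stria develops unexplained fluorescence at 647 and especially 790 nm that can surpass the label. A fresh blank would miss it. I will instead clear mixed batches of treated and saline cochleae about three days before each booking, without rocking, and image within a week. Each batch will include both treatments without primary antibody, and I will claim induction only if the difference clearly exceeds theirs.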